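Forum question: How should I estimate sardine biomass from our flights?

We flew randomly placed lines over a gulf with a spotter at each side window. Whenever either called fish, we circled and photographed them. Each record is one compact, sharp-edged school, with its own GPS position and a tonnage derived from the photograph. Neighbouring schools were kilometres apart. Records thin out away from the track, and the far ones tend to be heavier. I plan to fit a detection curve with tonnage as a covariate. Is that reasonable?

Best answer: Yes, go ahead. Fewer, larger sightings at long range can mislead when spotters have to decide which loosely clustered schools belong together. They may split a nearby patch into several records and lump a distant one into a single record, so the model corrects for fish that were already counted. In that setting, flat totals of schools and biomass across distance bands would point to a strip transect.

Your records, however, are single, isolated schools, each with its own position. A record means the same thing at every distance, so the natural reading is that small, faraway schools were missed.

Calculate perpendicular distances and choose a truncation distance w. Fit half-normal and hazard-rate detection functions with log tonnage as a covariate, compare them by AIC and check the fit. Estimate density as D = Σ(B/p)/(2wL), where B is each school's biomass, p is its fitted detection probability within w, and L is the length searched, excluding circling. Bootstrap whole lines for an interval. Report a relative index unless you know surface availability and detection on the line.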